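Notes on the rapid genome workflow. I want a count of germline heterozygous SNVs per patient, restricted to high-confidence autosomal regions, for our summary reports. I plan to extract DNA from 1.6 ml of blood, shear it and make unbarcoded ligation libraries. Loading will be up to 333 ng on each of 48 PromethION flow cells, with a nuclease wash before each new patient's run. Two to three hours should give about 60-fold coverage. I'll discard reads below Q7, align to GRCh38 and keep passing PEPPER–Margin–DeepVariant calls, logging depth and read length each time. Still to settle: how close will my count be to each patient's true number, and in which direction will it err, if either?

My first thought is carryover, since without barcodes I can't identify reads left from the previous patient. A nuclease wash typically leaves well under 1%, though. Even at 1%, 60-fold coverage gives me only about 0.6 foreign reads per site, against roughly 30 supporting a real heterozygous allele. I would need contamination approaching 10% before false heterozygotes became a serious concern, and that implies a failed wash, which skewed allele fractions would reveal.

Then I wonder about read errors, because Q7 is permissive. Most reads will be well above that floor, and the caller uses haplotype information and learned nanopore error patterns. Homopolymers mainly hurt indels, while my restriction to high-confidence autosomal regions removes most difficult mapping. At this depth, failing to sample one allele is very rare. I'll lose a few real SNVs and gain a few false ones, and those partly cancel.

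With a model matched to my chemistry and basecaller, I expect the count to be within roughly 1% of the true number in those regions, often closer, out of around two million. Filtering may leave it marginally low, but I expect no meaningful bias in either direction, and I can report it as planned.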